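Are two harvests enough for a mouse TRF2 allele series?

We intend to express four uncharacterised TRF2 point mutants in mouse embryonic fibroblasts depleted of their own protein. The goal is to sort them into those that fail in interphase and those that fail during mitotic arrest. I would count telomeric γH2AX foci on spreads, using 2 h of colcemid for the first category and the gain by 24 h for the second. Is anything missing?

The foci on a spread are whatever damage signals were present when the cell was fixed, whether they arose in interphase or in mitosis. People assign the 2 h foci to interphase because mitotic loss of protection normally seems to require around four hours of arrest. A mutation can defeat that reasoning. In immortalised human fibroblasts depleted of TRF2, introduced Ser62 mutants protect interphase telomeres but allow metaphase foci at 2 h. Your scheme would wrongly file them as interphase failures.

That behaviour is known from one human line, and it isn't established whether mouse cells or other residues share it. Since your alleles are new, measure interphase directly.

1. Prepare each mutant, a wild-type rescue, depleted cells without rescue and undepleted cells. The unrescued cells show that interphase damage is detectable. The undepleted cells show the normal response to long arrest, which overexpressed wild type suppresses in the human fibroblasts.
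2. Fix untreated cells from every line for interphase scoring.
3. Make spreads from parallel cultures after 2 h and 24 h of 100 ng/mL colcemid.
4. Count γH2AX foci that overlap telomeres in all samples.
5. Compare each mutant with the wild-type rescue in nuclei, then separately in 2 h spreads, because the assays resolve telomeres differently. An excess found only in spreads disqualifies that allele's early count as a measure of interphase.
6. Present the interphase, 2 h and 24 h values individually, as subtraction discards any mitotic damage already present early.

Is this certain to sort your alleles? With a working positive control, you can rely on it to show protection during most of interphase and whether early spreads agree. It will not date foci seen only in spreads, since unstaged nuclei could miss exposure in late G2. Give such alleles a third category, "protected in interphase, damaged at metaphase by 2 h", and assign interphase failures from the nuclei.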